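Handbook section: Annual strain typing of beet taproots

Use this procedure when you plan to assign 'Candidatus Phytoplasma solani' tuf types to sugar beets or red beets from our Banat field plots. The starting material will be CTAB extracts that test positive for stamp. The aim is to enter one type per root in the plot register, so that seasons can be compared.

1. Stock both primer systems below before harvest, because both will be needed.
2. Amplify with Tuf1f/Tuf1r, then fTufAy/rTufAy, including controls. Keep clear products, as these are suitable for typing.
3. **Rerun every faint or blank sample from its extract with fusAF1/tufBR1, then fusAF2/tufBR1.** Step 2 misses almost half of infected sugar beets and sometimes every red beet in a batch. The rerun restores about 90% of the missed sugar beets and also recovers red beets.
4. Digest each product in two tubes, one with HpaII and one with TaiI. Use 8% polyacrylamide with tuf-a, tuf-b and tuf-d references, since all three must be distinguished and tuf-d may predominate.
5. Sequence tuf-b samples with a stamp genotype in the tuf-a cluster, because digestion cannot identify tuf-b2. Trim semi-nested reads to the fTufAy/rTufAy region so that alignments cover the same stretch.
6. Register roots that fail both systems as partial genotypes, since their stamp result still counts. If that stamp sequence is new and stands alone, reconfirm it before entry.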